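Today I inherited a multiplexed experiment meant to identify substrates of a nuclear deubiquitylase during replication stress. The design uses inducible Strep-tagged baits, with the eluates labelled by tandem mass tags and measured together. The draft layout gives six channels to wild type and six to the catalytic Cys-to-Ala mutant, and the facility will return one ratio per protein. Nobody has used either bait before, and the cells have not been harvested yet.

I should give four channels each to wild type, mutant and tag alone, and treat wild type versus tag as a search in itself. A single mutant/wild-type ratio relies on trapping, but the mutant may fill up with free ubiquitin and stop binding substrates. Multiplexing cannot fix that.

1. I will try lysis in 0.5% NP-40 with 20 mM N-ethylmaleimide, digest with Benzonase at low salt, then extract and wash at 300 mM NaCl.

2. Before labelling, I will blot a pilot for ubiquitin, retaining the 8–17 kDa region. Heavy mono- or di-ubiquitin unique to the mutant suggests plugging, and a high-molecular-weight smear fits trapping. If the trap fails, wild type carries the search.

3. I will test each bait against the tag channels and pool the hits, starting at twofold enrichment and a 5% false discovery rate. This matters most, because nothing discarded here gets followed up.

4. For each hit I will compute log2[(prey/bait in mutant)/(prey/bait in wild type)]. Positive suggests trapping, negative suggests a need for an intact or empty site, and near zero excludes nothing. Reporter channels rarely read zero, so wild-type-only binders may show tag-level signal with the mutant. They stay, and go first if the mutant looks plugged.

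5. I will confirm binding by reciprocal and endogenous immunoprecipitation, adding ethidium bromide for DNA binders to check for bridging.

6. To test catalysis, I will purify each ubiquitylated candidate from stressed cells, wash with 1 M NaCl, add recombinant enzyme or tag alone, and blot for ubiquitin. Knockouts need caution, since losing the enzyme could also disturb ubiquitylation itself.

Plugging is an inference from limited qualitative evidence, and other deubiquitylase mutants do trap. Wild type can also miss brief contacts, so both baits keep their channels.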